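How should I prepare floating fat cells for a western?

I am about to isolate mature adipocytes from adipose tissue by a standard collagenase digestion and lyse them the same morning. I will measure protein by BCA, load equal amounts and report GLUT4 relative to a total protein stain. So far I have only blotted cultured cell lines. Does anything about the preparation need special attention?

Best answer: Drop the bovine serum albumin (BSA) from every buffer, including the digestion mix. Adipocytes hold little protein, and even three extra washes can leave enough BSA to matter. BCA and your stain count it as sample, so GLUT4 reads too low. Antibodies may also stick to it at 60–65 kDa, mimicking GLUT4 at about 54 kDa.

Since you lyse immediately, yield need not suffer, although evidence for that is thin. Check by digesting halves of one tissue sample with and without BSA, comparing recovery and probing both lysates for BSA.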